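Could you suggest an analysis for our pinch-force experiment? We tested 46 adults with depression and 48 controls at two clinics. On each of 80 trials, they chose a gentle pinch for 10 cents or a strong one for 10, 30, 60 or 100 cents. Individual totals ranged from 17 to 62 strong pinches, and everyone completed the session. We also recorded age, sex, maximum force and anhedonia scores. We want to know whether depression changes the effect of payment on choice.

An ordinary mixed logistic regression on your whole sample will do the job.

Pooling becomes misleading when some people take the hard option on every trial and are concentrated in one group. They can be roughly three times as frequent among patients, which makes that group seem keener at small payments and masks reduced effort at large ones. Laboratories differ on whether they find this, so it needs checking in each dataset. Your totals settle the matter. With a range of 17 to 62 out of 80, nobody always chose strong and nobody always chose gentle. There is no such subgroup to remove and no second fit to run.

Proceed as follows.

1. Plot the proportion of strong pinches against payment for each person, and overlay the group means. This shows the shape of the response and can reveal coding errors.
2. Code each trial as 1 for strong and 0 for gentle. Enter group, payment, their interaction, age, sex and clinic as fixed effects, with random intercepts and payment slopes for participants.
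3. Confirm that the model converges and that its predictions follow the observed proportions. If a straight line on the log-odds scale fits badly, treat payment as categorical.
4. Estimate the patient-minus-control difference in choice probability at each of the four payments, with 95% confidence intervals.
5. Subtract the group difference at 10 cents from that at 100 cents, and give its interval too. This contrast answers your question most directly. A negative value means that patients increase their effort less as payment rises.
6. Relate anhedonia to strong choices at the top payment, accounting for diagnosis.

In the paper, give the range of individual totals and state that all 94 participants were analyzed. You can then read the group contrasts in the usual way.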